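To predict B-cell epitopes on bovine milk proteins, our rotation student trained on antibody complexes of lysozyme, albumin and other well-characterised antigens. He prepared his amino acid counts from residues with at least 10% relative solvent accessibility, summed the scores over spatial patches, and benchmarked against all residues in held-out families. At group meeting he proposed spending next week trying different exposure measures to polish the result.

Remove the 10% cutoff before spending time on exposure. Patch sums succeed on this benchmark largely because surfaces and cores contain different amino acids, whereas epitopes resemble other surface fairly closely. The cutoff can cost several hundredths of AUC, and swapping exposure measures is unlikely to recover all of it. Recount with buried residues among the non-epitopes, take log(epitope frequency/non-epitope frequency) for each amino acid, and rebuild the patch sums. Confirm the change on the existing folds, family by family, remembering that any improvement partly reflects better recognition of surfaces.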